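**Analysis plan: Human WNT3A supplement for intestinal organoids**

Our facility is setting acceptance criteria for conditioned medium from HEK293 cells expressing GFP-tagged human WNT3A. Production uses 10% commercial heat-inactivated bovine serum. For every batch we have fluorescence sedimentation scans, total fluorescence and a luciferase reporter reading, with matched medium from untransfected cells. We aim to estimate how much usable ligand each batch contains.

**Rationale.** Counting only afamin-bound ligand would probably reject useful batches. Serum inactivated at 56 °C forms that complex poorly, so we predict little signal at 7 S and a majority in larger assemblies. For mouse Wnt3a, these represent roughly half the signal even with undamaged afamin, and they appear active.

**Primary comparison.** We will buy one unheated lot and produce medium with it untreated, heated, or heated and then supplemented with purified afamin. Samples will be run neat and free of detergent. After fitting c(s) and correcting to water at 20 °C, we will identify background from untransfected medium. We will then calculate area fractions for the 7 S and faster regions. A loss on heating that afamin reverses will implicate the carrier.

**Acceptance.** Batches will be judged on reporter activity per background-subtracted GFP fluorescence. Co-culture with cells secreting the Frizzled8 cysteine-rich domain will test whether the assemblies dissociate toward 6 S.

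**Limits.** Our predictions rest mainly on tagged mouse protein from L cells, so thresholds will await our own comparison.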